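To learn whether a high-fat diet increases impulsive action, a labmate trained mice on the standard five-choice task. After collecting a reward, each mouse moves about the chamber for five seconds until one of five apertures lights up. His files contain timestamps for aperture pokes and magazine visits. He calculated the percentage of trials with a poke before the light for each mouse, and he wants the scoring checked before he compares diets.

This scoring is appropriate. Early pokes can understate impulsivity when an animal must hold a position until the cue, because it may withdraw and return without completing the response. In those tasks, the withdrawals deserve their own score. These mice, however, move about during the wait. They have no required position to leave and resume, so magazine exits cannot be read as canceled responses. He should keep the percentage of premature trials as his outcome and compare diets as planned, with the usual checks on omissions, completed trials and response latencies.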